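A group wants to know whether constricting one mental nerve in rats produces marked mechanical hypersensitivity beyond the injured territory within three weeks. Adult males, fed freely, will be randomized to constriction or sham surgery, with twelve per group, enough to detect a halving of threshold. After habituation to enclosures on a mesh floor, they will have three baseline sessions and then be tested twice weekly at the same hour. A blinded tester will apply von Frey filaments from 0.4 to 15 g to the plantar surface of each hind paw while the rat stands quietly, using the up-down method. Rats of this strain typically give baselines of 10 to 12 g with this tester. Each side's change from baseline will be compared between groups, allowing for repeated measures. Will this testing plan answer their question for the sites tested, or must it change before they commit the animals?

A von Frey threshold is the force at which a rat moves its paw, so I need to know whether the surgery could change that movement without changing sensitivity. The mental nerve is sensory and supplies the chin and lower lip. Constricting it leaves the nerves and muscles of the hind limbs intact, so there is no direct reason for weakness or guarding there. The paws also lie unambiguously outside the injured territory.

A sore lip could reduce feeding, and a lighter rat may load its paws differently. But the injury is on one side, the chewing muscles keep their supply, and food is freely available, so I expect any weight difference to be modest. Even 15 g is only a few percent of an adult male's weight, which makes passive lifting of the paw unlikely. Facial discomfort might also cause grooming or restlessness that resembles withdrawal, but the rats are habituated and are stimulated only while standing quietly.

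Is there enough room on the scale? Baselines of 10 to 12 g sit near the upper limit, and some sham readings will probably reach it. That would hamper a study of reduced sensitivity. This group is looking for a marked fall, and a halving to 5 or 6 g lies well within the filament range. Their twelve rats per group are sufficient for that effect.

Repeated testing can shift thresholds, as can recovery from anaesthesia and an incision. The randomized shams share all of these, so comparing changes between groups accounts for them. Blinding limits the tester's influence on ambiguous responses, and twice-weekly sessions are unlikely to miss a sustained change within three weeks.

I find nothing here likely to create or conceal an effect of the size they care about. I cannot predict whether hypersensitivity will develop, and a negative result would speak only to marked changes at the hind paws over this period. For those sites, I am confident that the plan answers their question, and they should go ahead as designed.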